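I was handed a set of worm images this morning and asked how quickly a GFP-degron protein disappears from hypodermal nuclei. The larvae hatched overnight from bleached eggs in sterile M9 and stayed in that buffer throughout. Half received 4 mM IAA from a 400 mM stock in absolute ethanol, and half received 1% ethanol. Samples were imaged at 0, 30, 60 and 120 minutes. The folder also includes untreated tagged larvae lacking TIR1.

The dose makes me pause. On seeded plates, 4 mM IAA can hold back bacterial growth, so treated worms get less food than controls. NAA in ethanol would not be expected to fix that, and I would consider its water-soluble salt, K-NAA. But these larvae were in sterile buffer the whole time. There was no lawn to inhibit, and both groups were equally unfed. I can analyze the images as usual.

First, I check the vehicle. The treated tubes contain 100% × 4 ÷ 400 = 1% ethanol, which matches the control.

Second, I confirm that exposure and illumination were constant and that the nuclei are not saturated. Otherwise, the intensities would not be comparable.

Third, I outline hypodermal nuclei by the same rule in every image, using their anatomical position so that I do not skip dim ones. I avoid whole-worm outlines because gut autofluorescence would make depletion look less complete.

Fourth, I subtract local background and average the nuclei within each larva, giving one value per animal.

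Fifth, I divide each value by the mean of the ethanol controls from the same time point. That is the fraction remaining, and one minus that fraction is the depletion.

Sixth, I plot those fractions against time, showing the spread among animals, and identify the interval in which the signal falls below half. If that has happened by the first treated sample, I can say only that it took less than 30 minutes.

Seventh, I compare untreated larvae with and without TIR1. The receptor alone can remove a substantial share of some targets, so I want to know whether the starting level was already reduced.

I will report the curve as depletion by 4 mM IAA in unfed larvae. That answers the question without any new reagent or repeat experiment.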